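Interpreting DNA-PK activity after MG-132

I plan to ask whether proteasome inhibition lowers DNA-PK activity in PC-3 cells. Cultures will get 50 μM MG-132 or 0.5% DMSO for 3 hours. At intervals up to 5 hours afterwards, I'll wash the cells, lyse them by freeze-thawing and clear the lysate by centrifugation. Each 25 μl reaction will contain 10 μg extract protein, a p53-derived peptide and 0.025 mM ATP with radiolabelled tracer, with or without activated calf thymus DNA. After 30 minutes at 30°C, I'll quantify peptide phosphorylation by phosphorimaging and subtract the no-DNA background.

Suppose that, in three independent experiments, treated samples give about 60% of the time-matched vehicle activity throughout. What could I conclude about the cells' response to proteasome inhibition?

The obvious reading is that MG-132 treatment lowers the DNA-PK activity recoverable from PC-3 cells by about 40%, and that the reduction lasts for at least five hours. Time-matched vehicle controls account for solvent and time in culture, while subtracting the no-DNA signal removes the contribution of kinases that don't need DNA.

That reading would be undone if MG-132 carried into the reaction were inhibiting the kinase directly. For this to happen, enough drug would have to survive the preparation, and it would have to be a fairly potent DNA-PK inhibitor. As a rough estimate, 10 μg of protein comes from about 0.1 μl of cell volume, so the cell contents are diluted some 250-fold in a 25 μl reaction. Even if the cells held 50 μM drug and lost none during washing, the assay would contain only about 0.2 μM. Some accumulation in cells is possible, but washing works the other way. MG-132 is also a peptide aldehyde that reacts reversibly with protease active sites, and there is no good reason to expect it to inhibit this kinase at such concentrations. Carryover is therefore a very unlikely explanation for the loss.

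The straightforward interpretation holds. You could conclude that cells exposed to a proteasome-inhibiting dose of MG-132 respond with a sustained, partial fall in extractable DNA-PK activity, to about 60% of control per unit of protein. The fall is already present at your first sampling point and shows no recovery within the five hours examined.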